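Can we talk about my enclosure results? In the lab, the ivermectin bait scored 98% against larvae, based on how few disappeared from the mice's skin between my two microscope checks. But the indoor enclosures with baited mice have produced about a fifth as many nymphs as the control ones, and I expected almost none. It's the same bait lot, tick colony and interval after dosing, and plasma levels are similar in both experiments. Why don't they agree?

My best bet is that the 98% is too high, and the enclosures' roughly 80% is nearer the truth. Your lab score assumes that a steady count on the skin means almost nothing fed successfully, whereas nymphs directly show that larvae fed and survived. With bait, ticks, timing and plasma levels matched, I'd consider these causes, in order:

1. The first check missed some larvae. Small, flat larvae are easy to overlook, and they can either feed and leave unseen or turn up at the second check, masking others that left. Any mouse whose count rose is a giveaway, so look through the raw sheets, especially for negative differences recorded as zero.

2. Larvae finished feeding after the second check. Ivermectin can slow engorgement, so some that you scored as blocked may have dropped later and molted. Following them until all have detached will catch this.

3. Some enclosure larvae met a lower dose. Free larvae can attach days after release, when ivermectin levels have fallen, and a similar average can hide one mouse that ate little. Check individual plasma values and whether the nymphs came mostly from one or two enclosures.

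To settle it, put a counted batch, say 50 larvae, on each of six to eight mice per group, housed singly on wire floors over water. Do your usual two checks, but also collect the dropped larvae daily for at least seven days, until none remain attached. Hold the engorged ones under your normal colony conditions until molting ends, allowing the treated group a couple of extra weeks. Then calculate efficacy both ways, with the mouse as the replicate.

If the skin counts give 98% while nymphs per larva applied give about 80%, the scoring explains the gap, and I'd make nymph yield your primary endpoint. If both stay near 98%, look to enclosure exposure, and infest at several intervals after baiting to find when protection fades.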